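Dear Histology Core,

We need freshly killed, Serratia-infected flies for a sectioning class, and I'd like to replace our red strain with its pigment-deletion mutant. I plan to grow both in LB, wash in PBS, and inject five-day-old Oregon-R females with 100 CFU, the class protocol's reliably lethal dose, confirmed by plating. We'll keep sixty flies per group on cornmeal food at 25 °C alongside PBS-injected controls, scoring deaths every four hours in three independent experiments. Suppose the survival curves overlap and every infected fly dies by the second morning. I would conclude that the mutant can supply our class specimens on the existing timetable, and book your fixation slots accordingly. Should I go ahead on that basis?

Losing the red pigment, prodigiosin, could conceivably alter virulence, either directly or through an unintended effect of the deletion. However, killing after injection depends largely on rapid bacterial growth in the haemolymph, and your comparison tests the outcome directly, using the class's own flies, dose and temperature. Plating the inoculum also covers the possibility that pigment skews optical density readings and leaves you giving unequal doses.

A reliably lethal injection can hide modest differences in virulence, and it bypasses the gut barrier altogether. That would matter if you were claiming that pigment plays no part in infection, or planning to infect by feeding. You are claiming only that this mutant kills on schedule under this protocol, so a lower dose or another route would not inform the booking.

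Freshness deserves a thought, because dead flies full of Serratia deteriorate quickly. If you knew only that all were dead by the second morning, the mutant might have killed much earlier and left poorer tissue. Overlapping curves scored every four hours make a shift of that size unlikely, so your usual collection times should give similarly fresh specimens. The PBS controls would expose deaths from injection injury or husbandry.

As for the sections, the missing colour should cost you little. Prodigiosin is largely extracted by the alcohols and clearing agents used in routine processing, and the bacteria are seen by staining, which does not depend on their pigment.

If the results come out as you describe, with the PBS controls remaining healthy, go ahead as planned and book the fixation slots on the existing timetable. I am quite confident that the risk of the mutant disrupting your class is low, because the experiment measures the very thing you need under the conditions you will use.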